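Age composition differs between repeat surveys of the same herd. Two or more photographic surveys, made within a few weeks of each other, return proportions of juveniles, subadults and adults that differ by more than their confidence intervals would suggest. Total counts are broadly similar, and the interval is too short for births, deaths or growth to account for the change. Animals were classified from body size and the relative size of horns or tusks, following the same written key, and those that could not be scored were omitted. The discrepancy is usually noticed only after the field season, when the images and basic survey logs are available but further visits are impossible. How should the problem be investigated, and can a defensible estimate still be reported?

The likeliest cause is inconsistent classification, especially of subadults. Distance, angle and vegetation alter both apparent size and which animals get omitted. A defensible estimate is usually possible, though perhaps with fewer classes.

First tabulate each survey with unscored animals included as a category. Then have two people independently rescore shuffled images, blind to date. If the discrepancy disappears, it was observer difference or drift, and consensus scoring against reference photographs should fix it.

If it persists, compare omission rates and composition against distance, lighting and habitat. Convergence among clear, side-on views points to image quality, so apply one quality threshold throughout, checking that it does not disproportionately exclude juveniles. Even an apparently good profile can foreshorten a tusk, and possibly a horn, so a survey with fewer frames per animal may skew younger. Where several frames exist, remeasure the most perpendicular view and see whether animals move up a class. If good images still disagree, check the logs for missed or duplicated groups, since similar totals can conceal different coverage of nursery and bachelor groups.

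Also recalculate the intervals by bootstrapping whole groups, where there are enough. Animals cluster by age, so treating them as independent exaggerates precision.

Report the rescored estimate from surveys chosen for coverage and image quality, merging subadults with adults if necessary. State that tusk-based ages from single stills probably skew young. Show bounds with unscored animals assigned to each plausible class. If disagreement remains, give the range across surveys, because pooling would hide it.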